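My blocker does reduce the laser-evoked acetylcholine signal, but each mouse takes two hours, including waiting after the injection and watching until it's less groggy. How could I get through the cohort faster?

Stagger the mice and use the rig only for recording, since the drug wait and recovery can both happen in a nearby cage. Record a 10 minute baseline, unplug and inject, then reconnect for 10 minutes at your established post-injection time. With handling, that is about 30 minutes of rig time per mouse.

- Work in pairs. With a 30 minute wait, for example, record A's baseline and inject, do the same for B, then test A and B in turn. Keep the delay from injection to test identical for everyone.
- Overlap the recoveries. Use separate cages within sight, half on a warming pad, and keep your approved monitoring and return criteria. A colleague covering this frees you to keep recording.
- Trim the recording using data you already have. If the first 8 to 10 trials give the same answer as the full set, stop there. Keep the spacing between trials, because shortening it can depress release.
- Check when the effect plateaus. If it is stable by 15 minutes, you needn't wait 30, though I'd keep the timing unchanged within a cohort you've already started.

The main cost is that reconnecting can change optical coupling. Try the schedule with vehicle in two mice first, cleaning the ferrules and seating them fully each time. If the evoked ΔF/F shifts appreciably compared with your drug effect, leave them tethered through the wait and move only recovery off the rig. In that case, or if you need the full time course, recording two mice at once is the better option, provided you have a spare channel and can set laser power for each.

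For the next cohort, pilot a lower dose, which may preserve the effect with less grogginess. Meanwhile, labeling syringes beforehand, giving each cage its own timer, and mixing vehicle and drug sessions through the day will keep the schedule manageable.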